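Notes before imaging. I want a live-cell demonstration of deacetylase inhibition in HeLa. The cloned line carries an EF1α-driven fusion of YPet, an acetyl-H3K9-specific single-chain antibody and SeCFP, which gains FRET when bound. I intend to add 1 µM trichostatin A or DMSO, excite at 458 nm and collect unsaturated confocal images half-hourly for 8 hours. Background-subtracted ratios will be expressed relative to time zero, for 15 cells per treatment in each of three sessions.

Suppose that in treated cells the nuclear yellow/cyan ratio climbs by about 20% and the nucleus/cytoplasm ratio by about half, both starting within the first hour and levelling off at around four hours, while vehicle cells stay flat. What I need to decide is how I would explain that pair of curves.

Your two curves can come from a single binding event, so I'd first ask whether anything else could produce both. Trichostatin A can alter transgene expression, and probe abundance affects the fraction bound. However, the yellow/cyan ratio largely cancels concentration, and extra probe would tend to enlarge the free pool, lowering nuclear enrichment. New synthesis and fluorophore maturation also fit poorly with a response starting within an hour. Total H3 would have to rise substantially to supply the extra sites, which is implausible that quickly for such a stable, replication-coupled protein.

Optical effects are the other candidate. Unequal bleaching should also appear in the vehicle cells, and a pH effect on YPet would not readily explain movement into the nucleus. If you calculate nucleus/cytoplasm from the yellow FRET channel, increased FRET will contribute to that rise, but a 20% ratio change is too small to account for a 50% increase. Direct YPet excitation would give you a cleaner localisation measure.

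I would explain the curves as increased acetylation of endogenous H3K9. With deacetylases inhibited, acetyltransferases keep adding the mark, so more probe binds chromatin and adopts its higher-FRET state. Binding also retains the probe in the nucleus, drawing down the exchanging cytoplasmic pool. The percentages differ because the two readouts scale differently with binding, and neither is the percentage increase in acetylation. The four-hour plateau means that probe binding has levelled off, through a new acetylation steady state or the probe nearing its limit.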